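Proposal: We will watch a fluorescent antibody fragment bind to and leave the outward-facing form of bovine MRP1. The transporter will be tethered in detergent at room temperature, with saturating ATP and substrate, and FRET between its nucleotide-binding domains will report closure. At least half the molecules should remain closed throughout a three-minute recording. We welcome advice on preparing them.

Review: This aim depends on stopping something that can happen in more than one way. Disable one route, and another may deliver the same outcome. The bacterium Helicobacter pylori, for instance, still swims away from acid after losing either of two receptors, and stops only when both are gone.

The tempting preparation here is the catalytic glutamate-to-glutamine mutant, given its closed structure. It blocks reopening through hydrolysis, but the domains can still part by reversing closure. A structure shows only which state is abundant. Under your conditions, mutant and wild type both reopen after about 30 seconds, so fewer than one molecule in a hundred would last the recording. You could end up assigning open-state binding to the closed form.

Please budget for testing both the mutant and wild type trapped with 1 mM orthovanadate, alongside untrapped wild type. Keep 5 mM Mg-ATP and saturating substrate in all three. Vanadate raises MRP1's closed occupancy, but that does not establish persistence either, so measure occupancy and bleaching-corrected dwell time for each. Adopt a preparation only if its mean closed dwell exceeds about 260 seconds.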